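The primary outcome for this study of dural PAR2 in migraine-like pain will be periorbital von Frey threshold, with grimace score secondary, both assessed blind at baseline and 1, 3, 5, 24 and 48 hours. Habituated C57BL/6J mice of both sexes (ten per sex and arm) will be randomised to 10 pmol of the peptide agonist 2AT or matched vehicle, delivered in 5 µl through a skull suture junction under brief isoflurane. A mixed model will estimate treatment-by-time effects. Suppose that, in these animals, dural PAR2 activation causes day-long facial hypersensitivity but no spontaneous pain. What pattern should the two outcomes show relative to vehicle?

From the mouse's side, the procedure is a few minutes of anaesthesia, a small injection through the suture, and waking in the test chamber. Isoflurane can briefly narrow the eyes and the puncture may be sore, but anaesthetic effects should have largely cleared by one hour, and vehicle animals experience both. Meanwhile, the peptide activates dural PAR2 and disperses, leaving sensitisation that outlasts it.

Could 2AT also irritate the dura or engage other receptors? Ten picomoles in 5 µl is 2 µM before dilution in tissue, a reasonable concentration for this potent agonist. Related peptides can activate Mrgpr receptors, but generally at higher concentrations. Off-target activity would need to sustain pain for an hour or more to alter these readings, which is unlikely at this dose. A PAR2 knockout would formally establish attribution, but is unnecessary for the prediction.

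A sensitised mouse might also wince after filament testing, making evoked pain look spontaneous. This should be short-lived, and scoring grimace first, while the animal is undisturbed, avoids it.

The two outcomes should therefore diverge. Periorbital thresholds in 2AT mice should fall below vehicle within the first one to three hours, remain lower at 5 and probably 24 hours, and approach vehicle values by 48 hours, giving a treatment-by-time interaction. Grimace scores should track vehicle throughout, with any small early procedural rise shared by both arms and no treatment effect. The supposition gives no reason to expect a sex difference.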